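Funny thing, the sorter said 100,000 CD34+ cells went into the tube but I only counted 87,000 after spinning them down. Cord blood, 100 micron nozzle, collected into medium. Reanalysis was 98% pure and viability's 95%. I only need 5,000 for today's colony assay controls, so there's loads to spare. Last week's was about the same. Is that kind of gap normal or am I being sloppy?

That's normal, and you're not being sloppy. Getting 87% back after a sort and a spin is good recovery, and 98% purity, 95% viability and a similar result last week all point to a sound process.

The sorter reports the drops it deflected, and a few of those don't deliver an intact cell to the liquid. You then leave a few more cells on the tube wall and in the supernatant. Your count has its own error too, about 10% if you counted 100 cells on a haemocytometer, which is nearly the size of the gap.

Use your own viable count to set up today's controls. For cord blood CD34+ cells, around 250 to 500 per 35 mm dish usually gives a countable plate at day 14. The spare 80,000 or so are worth freezing in a few small aliquots in 10% DMSO, so you have controls from the same donor for later assays.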